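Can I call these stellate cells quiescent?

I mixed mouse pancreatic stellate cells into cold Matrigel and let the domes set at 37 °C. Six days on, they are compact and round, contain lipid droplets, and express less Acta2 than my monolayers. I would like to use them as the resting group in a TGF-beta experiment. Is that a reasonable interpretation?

Most people would run a routine live/dead stain and carry on, and so should you. Roundness can disguise dying stellate cells after photocuring with LAP and 405 nm light, probably through radical damage. That is when a two-hour preload with 5 mM N-acetylcysteine, followed by washing, helps. Your domes set by warming, which generates no crosslinking radicals, so you can skip it. Lipid droplets and reduced Acta2 support a quiescent-like state. Confirm viability in a spare dome, then add TGF-beta alongside a vehicle control.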